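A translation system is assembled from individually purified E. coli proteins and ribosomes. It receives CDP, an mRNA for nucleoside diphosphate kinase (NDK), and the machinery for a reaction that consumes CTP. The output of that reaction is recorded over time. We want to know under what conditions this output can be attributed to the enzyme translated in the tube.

Most people would simply withhold purified NDK. However, each component contributes its concentration multiplied by its fractional contamination:

total NDK = translated NDK + Σ(concentration × NDK fraction).

One micromolar at 0.1% already contributes one nanomolar. Each term shrinks only by lowering one of its factors. For trigger factor, the fraction can stay high despite repurification, but this chaperone is dispensable, so set its concentration to zero. For essential components, lower the fraction: use two stringent affinity passes for proteins and salt-detergent washes for ribosomes, at some cost in yield. These fractions are known only from one laboratory, so check your background without mRNA.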